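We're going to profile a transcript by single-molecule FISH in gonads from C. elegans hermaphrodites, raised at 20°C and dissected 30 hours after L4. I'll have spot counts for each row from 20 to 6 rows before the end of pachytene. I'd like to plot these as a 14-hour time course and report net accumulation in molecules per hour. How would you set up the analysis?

Build the time axis first, because that stretch represents roughly 21 hours. Nuclei leave the transition zone at about 1.2 rows per hour, but they slow to about 0.8 from mid-pachytene and 0.57 in late pachytene. Giving each row one hour would inflate your overall accumulation rate by about half.

These speeds come from a single tagged strain, so check them under your culture conditions. In at least five Dendra2::H2B gonads, photoconvert rows 19–21 with 405 nm light, counting back from where pachytene narrows to two nuclei per row. Recount from that same landmark ten hours later. A shift of about eight rows means you can use the figures below. Otherwise, use your own speed and measure one for late pachytene as well.

For your first axis, set row 20 to zero and use hours = rows ÷ regional rate. Row 12 falls at 8 ÷ 0.8, or 10 hours. Reaching row 6 adds 6 ÷ 0.57, or about 10.5 hours. Interpolate within each segment, then fit your spot counts against those times.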